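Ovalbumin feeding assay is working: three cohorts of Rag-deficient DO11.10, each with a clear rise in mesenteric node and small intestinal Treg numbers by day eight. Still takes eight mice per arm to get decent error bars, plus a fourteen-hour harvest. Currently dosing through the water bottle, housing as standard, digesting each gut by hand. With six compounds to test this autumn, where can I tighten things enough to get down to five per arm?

I'd start by replacing the water bottle with gavage, since individual intake is probably your largest avoidable variable. Going from eight to five at the same power needs about a 25% cut in standard deviation, which is plausible with a few changes together.

- Give a fixed dose, such as 20 mg ovalbumin in 200 microlitres daily, at the same hour and from one lot. If the compounds should enhance induction, choose a submaximal dose to leave room for an increase.
- Match sex and keep ages within two weeks. Spread litters across arms, mix bedding beforehand, and use several cages per arm so that cage effects can't pass for drug effects.
- Look at your gut baseline. On ordinary chow, these mice can have a sizeable intestinal Treg fraction without ovalbumin, probably from cross-reactive food or microbial antigens. Not every lab sees this, so check your unfed files. If it's high and scattered, pilot a purified casein diet in all arms, ideally from before weaning, which should lower it without abolishing it.
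- Make Foxp3+ frequency among KJ1-26+ CD4 cells your primary endpoint, since absolute numbers carry all the variation in tissue recovery. Keep bead counts as a secondary measure, since a high gut percentage can represent few cells.
- Screen on the mesenteric nodes, taking the whole chain each time, and save gut digests for hits. This should cut the most hours, though any compound expected to alter homing needs the gut from the outset.
- When you do digest, take the same measured segment, remove Peyer's patches, and fix the enzyme lot, volume and time. Use a heated shaker or automated dissociator, with arms mixed within each batch. You can fix the cells and finish the Foxp3 stain the next morning.

Your three cohorts can tell you where to concentrate. If counts are much noisier than frequencies, or gut noisier than nodes despite a low, steady baseline, processing is the main problem. If both tissues rise and fall together within a mouse, look to dose or the animals themselves.

Run one pilot at five per arm and check the spread against the smallest compound effect you'd care about, which may be much smaller than fed versus unfed. Then test in two blocks of three compounds, each sharing eight or nine vehicle controls and a couple of unfed mice (four or five if you're reading the gut). Even if you end up needing six per compound, the shared controls will save plenty of animals.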